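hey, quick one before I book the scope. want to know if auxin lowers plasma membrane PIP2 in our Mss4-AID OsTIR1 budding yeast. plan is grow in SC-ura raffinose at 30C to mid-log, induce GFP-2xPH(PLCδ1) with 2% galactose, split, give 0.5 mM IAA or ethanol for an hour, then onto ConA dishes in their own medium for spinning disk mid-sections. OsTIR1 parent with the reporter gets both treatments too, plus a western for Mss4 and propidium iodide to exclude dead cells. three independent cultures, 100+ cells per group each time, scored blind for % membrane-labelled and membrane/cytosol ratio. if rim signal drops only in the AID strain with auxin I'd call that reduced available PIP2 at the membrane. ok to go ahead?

The main thing I looked for is whether anything changes for the yeast between the flask and the objective. Plasma membrane PIP2 turns over quickly, so a wash into sugar-free buffer could lower it through energy stress, while removing auxin could let Mss4 return. Mounting the cells in their own medium avoids both, because they keep their carbon source and treatment while settling. Any response to ConA or modest cooling should be shared by the comparison groups.

IAA itself deserves a thought. It is a weak acid that enters cells readily from acidic SC medium, and at 0.5 mM it could affect cytosolic pH or growth signalling, potentially shifting the probe without Mss4 loss. However, your OsTIR1 parent gets the same exposure and illumination, so that would show up there. The ethanol-treated AID strain shows whether tagging or leaky degradation has already weakened the rim, and the western checks that depletion happened.

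The reporter can bind enough PIP2 to buffer it, and galactose induction varies between cells. You induce before splitting, though, so both arms start with the same load, and raffinose does not repress induction. The membrane/cytosol ratio also helps separate redistribution from simple dimming. Buffering would more likely blunt a real drop than create one.

Finally, Mss4 is essential, so depleted cells will eventually become sick, and dead cells can lose their rim signal nonspecifically. An hour is a reasonable window for degradation and lipid turnover before widespread death, and propidium iodide removes cells that have become permeable. Living cells may already have disturbed actin, but that is an expected consequence of losing PIP2. Your wording also fits the probe, which reports accessible lipid rather than the total amount.

I would go ahead as planned and book the scope. If the rim signal falls only in the auxin-treated AID strain and the western confirms depletion, the risk of an artefact is low, and I would be fairly confident calling it reduced available plasma membrane PIP2.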